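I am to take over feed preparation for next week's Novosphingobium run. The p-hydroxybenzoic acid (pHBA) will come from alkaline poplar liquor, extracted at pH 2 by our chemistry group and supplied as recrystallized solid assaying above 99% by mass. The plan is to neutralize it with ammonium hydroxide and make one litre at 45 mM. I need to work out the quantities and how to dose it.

Poplar, pH 2 and ammonia together make me think of the crude evaporated oil. That material can end up with roughly four ammonium ions per pHBA, likely because other acids are extracted too, and it can convert poorly as a concentrated feed. Whether ammonium or accompanying organics do the harm is unresolved.

But I will be weighing crystals that are over 99% pHBA by mass. There is no room in that assay for several equivalents of other acids. Whatever its origin, this is pure substrate, and it will take about one equivalent of base. Another extraction would gain me nothing.

For one litre I need 45 mmol, which at 138.12 g/mol is 6.22 g. Neutralization will contribute about 45 mM ammonium to the feed, and I will log that alongside the medium and pH-control additions as usual.

Even pure pHBA can convert incompletely after one large dose. I will therefore neutralize the crystals directly, dilute into medium, and feed in portions at pH 7, keeping the reactor below about 20 mM pHBA.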